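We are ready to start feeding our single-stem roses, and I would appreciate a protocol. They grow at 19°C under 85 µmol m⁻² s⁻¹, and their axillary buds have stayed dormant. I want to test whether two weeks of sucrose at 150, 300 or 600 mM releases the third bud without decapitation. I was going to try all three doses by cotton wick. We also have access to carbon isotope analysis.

Use the wick only for 150 mM. At 300 and 600 mM, sucrose can crystallize along it even if you protect it from drying, so a dormant bud would tell you little. Keep both doses and supply them through the rachis, the compound leaf's central stalk.

1. Prepare sucrose at 51, 103 and 205 g/L.
2. For the lowest dose, pass the wick through a 0.5 mm hole about 5 mm below the node, and inspect it regularly for crystals.
3. For the higher doses, fasten a filled 1.5 mL tube beside the third bud's leaf. Cut off all leaflets except the pair nearest the stem, and immerse the freshly cut rachis tip right away to limit air entry.
4. Refill before the tip becomes exposed. At one week, take off another 0.5 cm and put it straight back. Weigh the tubes against an evaporation blank throughout, recutting early if uptake stops.
5. Set up mannitol controls of matching osmolarity for both routes. Rose does not metabolize mannitol. Do not combine the routes in one dose-response curve, because they wound differently.
6. Give another group 50–500 µM benzylaminopurine by wick. Expect this cytokinin to release most buds if they are able to grow.
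7. In spare plants, supply about 3% of the sucrose as ¹³C-sucrose. On days four and eight, collect the bud's internode and both neighbors. Calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, with R being ¹³C:¹²C. Enrichment over water-fed plants shows stem delivery. To claim import into buds, analyze those too.
8. Score outgrowth on day fourteen. Even well-delivered sugar may leave buds dormant in dim light, and that conclusion would hold only at your irradiance.

Experience is limited to one cultivar near 18°C and 70% humidity, so treat the concentration cutoff as approximate and watch second-week uptake closely.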